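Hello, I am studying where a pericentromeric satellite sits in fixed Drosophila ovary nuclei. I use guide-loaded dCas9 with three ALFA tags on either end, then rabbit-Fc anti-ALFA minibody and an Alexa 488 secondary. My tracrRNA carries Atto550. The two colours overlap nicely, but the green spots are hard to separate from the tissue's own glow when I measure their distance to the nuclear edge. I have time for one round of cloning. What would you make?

I would make dCas9 with six ALFA tags on either end, which should roughly double your green signal. With minibody and secondary antibody, brightness nearly tracks the total tag count from three to twelve, and you currently have only six.

1. Clone six tags, dCas9, six more tags and a histidine tag, in that order. Five-residue glycine-serine linkers between copies match the established design, but they add no measurable brightness themselves.

2. Resist going to twelve per end. That layout labels more weakly and raises background, possibly because it impairs dCas9.

3. Stain ovaries with the old and new proteins at the same concentration, and include a no-guide control.

4. For 25 to 50 nuclei per protein, calculate (green foci − green background) / (red foci − red background). Take background from inside the nucleus, away from the spots.

5. Look at absolute brightness too, because a poorly binding protein can still give a good ratio.

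The expected gain comes from an abundant plant repeat, so confirm it in ovaries before processing your main samples.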